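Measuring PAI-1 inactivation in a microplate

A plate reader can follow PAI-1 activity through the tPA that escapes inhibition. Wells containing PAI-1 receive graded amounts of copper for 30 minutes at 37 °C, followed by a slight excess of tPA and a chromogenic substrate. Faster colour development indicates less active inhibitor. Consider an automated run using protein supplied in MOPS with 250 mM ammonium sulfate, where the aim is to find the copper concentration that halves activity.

Most operators would first fill every reservoir with the supplied buffer. However, its salt protects PAI-1 against copper, whatever the readout. Expect a midpoint above 1000 µM, compared with roughly 150 µM at 100 mM ammonium sulfate.

Keep the high-salt protein reservoir chilled. At the start of exposure, dispense two volumes of protein into three volumes of pH-adjusted copper solution lacking ammonium sulfate, giving 100 mM. Normalise inhibitory activity to incubated copper-free wells, and include tPA with copper alone to reveal interference. Verify the response to dilution by testing both salt levels.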